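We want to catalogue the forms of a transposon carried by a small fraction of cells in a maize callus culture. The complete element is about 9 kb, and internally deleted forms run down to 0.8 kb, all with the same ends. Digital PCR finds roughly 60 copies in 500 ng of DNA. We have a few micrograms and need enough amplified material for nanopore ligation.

Each cycle multiplies a template by its gain, so bias equals the product of successive short-to-long gain ratios. Assuming constant, guessed gains gives (1.9/1.5)^40, roughly 10,000-fold. But gains depend on reaction conditions, and renewing reagents while removing primer artifacts probably keeps them closer. With split PCR, expect long products to survive.

After six pre-amplification cycles and two adding unique molecular identifiers, each bead-cleaned, run four ten-cycle long-range rounds. Between rounds, clean with 1.0× beads and transfer one-third into fresh mix. Maize needs a pilot: compare lengths with limiting-dilution PCR before considering fractionation.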